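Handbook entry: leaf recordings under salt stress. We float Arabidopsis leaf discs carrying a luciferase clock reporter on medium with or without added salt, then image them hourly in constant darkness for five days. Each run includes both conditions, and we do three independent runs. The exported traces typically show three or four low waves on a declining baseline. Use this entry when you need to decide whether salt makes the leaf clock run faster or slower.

A disc's glow sums the output of many cells, which dim and drift out of step, so successive waves can differ in shape. Peaks, troughs and flanks then move by different amounts. The same discs can appear significantly faster by one measure and significantly slower by another, so a single fit cannot settle the direction.

1. Record for at least 108 hours. Remove spikes and the first 12 hours, subtract a centered 24-hour moving average, and smooth over three hours. Analyze hours 24 to 96 throughout, so every estimator sees the same cycles.
2. Separately, remove an exponential trend from each raw trace and test whether its circadian spectral peak exceeds a 1/frequency² background. Report the fraction passing per group, because barely rhythmic controls make a poor reference.
3. Obtain five periods per disc. Fit y = A·exp(−kt)·cos(2πt/τ + φ) for the period τ, and take the mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. **Keep all five separate**, because averaging conceals conflict. Another sinusoidal fit adds little, since it assumes the same shape.
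4. Plot each disc's standard deviation across methods divided by its mean, by group, to expose method dependence. A few percent is reassuring and around a tenth is worrying, though these are not validated cutoffs.
5. Compare group means for each estimator with 10,000 label permutations, shuffling within runs to respect batch differences. Multiply each p-value by the number of comparisons (Bonferroni).
6. Report all five differences. If signs agree, give the direction and range, even if some miss significance. Call a lone effect tentative. **If significant effects oppose each other, report the change as unresolved because its direction depends on the method.**
7. Confirm with a second reporter or longer recordings, since evidence on reversals is limited and no estimator is known to be best. Check any fitted amplitude against peak-to-trough height, and damping against 1 − (second-cycle amplitude/first-cycle amplitude).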